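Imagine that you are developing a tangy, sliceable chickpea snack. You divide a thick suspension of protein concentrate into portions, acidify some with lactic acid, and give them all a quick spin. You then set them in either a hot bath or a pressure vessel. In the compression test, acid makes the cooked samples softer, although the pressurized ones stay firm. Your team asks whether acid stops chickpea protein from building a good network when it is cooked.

Hardness alone cannot tell you, because it also registers holes. Acid can gel the suspension just enough to hold air through that spin. Cooking then merges the bubbles, whereas pressure shrinks them.

So slice and photograph every treatment, and measure the storage modulus at 1 rad/s within the linear range, where holes generally matter less. If the modulus holds while cavities grow, suspect defects. If it drops along with hardness and the slices are solid, a weaker network is plausible. The evidence for this is visual and comes from other pulses, so check your chickpeas.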